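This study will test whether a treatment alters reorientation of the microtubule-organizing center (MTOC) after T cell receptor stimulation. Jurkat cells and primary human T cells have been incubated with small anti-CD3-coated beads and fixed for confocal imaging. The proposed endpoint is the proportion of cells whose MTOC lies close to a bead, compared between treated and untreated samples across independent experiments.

Proximity alone will not define polarization, because an engulfed bead can neighbor the MTOC without a surface synapse. As Jurkat cells can take up beads efficiently, their endpoint will come from new samples on flat stimulatory glass, requiring a centered MTOC at the surface in xz and yz views.

Primary cells also engulf beads, at uncertain frequency. We will locate beads in z-stacks with cortical actin staining, report the fraction enclosed or deeply wrapped, and score only confirmed external contacts. If uptake is common, these cells will also move to glass, since the remainder may be unrepresentative.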